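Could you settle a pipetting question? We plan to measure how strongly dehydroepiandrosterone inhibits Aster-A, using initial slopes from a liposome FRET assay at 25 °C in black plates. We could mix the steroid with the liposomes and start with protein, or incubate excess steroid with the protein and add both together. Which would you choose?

Your options differ in whether the inhibitor meets every compartment before the clock starts. A greasy molecule that fills a protein in water can relocate once an oily phase appears, so the earliest readings may describe a passing state.

That is probably why Aster preincubated with steroid starts nearly flat and then transfers rapidly, after a lag that grows with dose: the liposomes seem to take up the steroid, freeing the protein. Initial slopes would suggest an almost total block that doesn't last.

Take your first option, which nearly removes the lag. Incubate steroid with the mixed liposomes for two minutes, add protein to about 125 nM, and read every ten seconds for at least ten minutes. Check that the traces start promptly, subtract protein-free slopes, and compare with vehicle. Expect partial inhibition even at a large excess, since neither order stops transfer completely.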